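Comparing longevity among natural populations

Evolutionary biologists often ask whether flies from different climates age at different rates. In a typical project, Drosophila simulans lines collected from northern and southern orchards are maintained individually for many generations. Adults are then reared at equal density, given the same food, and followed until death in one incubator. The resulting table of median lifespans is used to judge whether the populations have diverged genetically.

A line's lifespan reflects the viruses it carries as well as its genome, and a shared incubator does not equalize them. In D. melanogaster, inapparent Nora virus infection is common and may remove a quarter or more of lifespan, making an uninfected line look at least a third longer-lived. That figure is tentative and may not transfer to D. simulans, so compare survival before and after cleaning.

Begin by assaying adults at least three weeks old from every line by RT-qPCR, using primers suited to the viruses of this species, a positive control, and a host reference gene. If any line is infected, immerse eggs from all lines in 3% bleach for three minutes and wash twice in distilled water, one minute per wash. Viruses within the egg escape this treatment. Supply cultured gut bacteria or fresh food, since feces from untested flies can undo the work. Handle cleaned lines separately, and test both their descendants and aged experimental flies.

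Finally, analyze medians from at least three independent cohorts. A regional difference that disappears after cleaning points to a removable agent and does not establish evolved differences in aging.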